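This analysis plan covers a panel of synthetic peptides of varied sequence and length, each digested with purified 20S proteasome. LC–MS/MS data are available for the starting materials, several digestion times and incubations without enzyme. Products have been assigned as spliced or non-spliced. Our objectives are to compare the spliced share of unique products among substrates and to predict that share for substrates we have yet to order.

We will analyze products that retain a substrate end separately from internal products. Roughly half of the former are expected to be spliced, against about one in eight of the latter. Lengthening a substrate adds interior but no ends, so the overall share should fall even as possible splice pairings multiply. A single pooled percentage would make short substrates look especially prone to splicing.

1. We will use an early time point, around two hours, to limit product re-entry, and remove products present in enzyme-free controls.
2. We will search undigested material for faulty precursors, especially deletions, and exclude products sharing their junctions. Such products can arise only upon digestion and so escape the controls. Key spliced products will be confirmed with independently synthesized substrate.
3. We will label a product terminal if it contains the substrate's first or last residue, in either splice partner. All others will be labeled internal, and ambiguous mappings will be flagged.
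4. For each substrate, we will report the spliced fraction of terminal products, T, the spliced fraction of internal products, I, and the terminal fraction of all unique products, w. The overall share equals wT + (1 − w)I. Substrates will be compared within each class.
5. We will plot all three quantities against length, expecting w to fall while T and I stay fairly stable. If T or I drifts, we will use length-specific values. Uncertainty will be estimated by resampling whole substrates.
6. Forecasts will combine our T and I with w from a pilot digest at the new length.
7. Splice-site preferences will be inferred from internal products only. This may cost about 70% of spliced identifications, so future orders will favor long substrates.

The expected percentages rest on limited evidence and may depend on the search pipeline. Our conclusions will concern sequence diversity and will not extend to molar yield or HLA presentation.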